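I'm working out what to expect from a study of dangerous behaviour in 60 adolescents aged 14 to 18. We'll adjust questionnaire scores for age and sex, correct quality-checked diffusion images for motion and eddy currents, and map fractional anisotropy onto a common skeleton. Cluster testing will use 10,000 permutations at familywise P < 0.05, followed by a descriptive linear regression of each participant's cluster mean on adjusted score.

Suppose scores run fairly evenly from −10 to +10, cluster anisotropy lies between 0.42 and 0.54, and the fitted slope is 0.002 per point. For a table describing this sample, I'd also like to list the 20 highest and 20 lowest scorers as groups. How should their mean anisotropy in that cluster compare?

With scores spread evenly, I'd put the top and bottom thirds near +6.7 and −6.7, about 13.3 points apart. Multiplying by 0.002 gives an anisotropy difference of about 0.027.

Could a few extreme participants be producing that slope? The scores have no isolated extremes, and anisotropy spans only 0.12. Even someone at the end of the score range lying 0.06 off the line shifts the slope by only roughly 0.0003. It would take six or seven such people acting together to create it, so that seems unlikely.

What else do the processing steps do? Motion correction and skeleton projection affect the same values used in both summaries, so they cannot make the two disagree. Cluster selection, however, favours voxels where noise strengthens the association. That probably inflates the effect relative to a new sample, but leaves it a valid description of this one.

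I'd expect the 20 highest scorers to average about 0.025 to 0.03 above the 20 lowest, roughly 0.493 against 0.467 if the overall mean is 0.48, with individual overlap likely. I'd list means and standard deviations without a further significance test, noting that the cluster was selected using these scores.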